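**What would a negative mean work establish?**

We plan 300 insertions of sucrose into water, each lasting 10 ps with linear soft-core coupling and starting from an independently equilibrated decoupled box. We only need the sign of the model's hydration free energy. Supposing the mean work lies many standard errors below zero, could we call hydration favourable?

**Best answer**

Correlated starts would undermine that standard error, but your boxes are independent. You are, however, imposing a major rearrangement quickly, and surroundings that can't keep pace cost extra work. Water will stay inside the emerging sugar and be forced out late. For an accurate magnitude, one would reduce that loss through enveloping distribution sampling, with negative smoothness and an offset travelling between the end states' mean energy gaps.

But you want only the sign, and dissipation acts in one direction. By the second law, mean work is at least the free-energy change. Lag could hide favourable hydration, but it cannot create the appearance of it. Run the linear switches as planned, and if the mean is clearly negative, conclude that hydration is favourable in your model.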